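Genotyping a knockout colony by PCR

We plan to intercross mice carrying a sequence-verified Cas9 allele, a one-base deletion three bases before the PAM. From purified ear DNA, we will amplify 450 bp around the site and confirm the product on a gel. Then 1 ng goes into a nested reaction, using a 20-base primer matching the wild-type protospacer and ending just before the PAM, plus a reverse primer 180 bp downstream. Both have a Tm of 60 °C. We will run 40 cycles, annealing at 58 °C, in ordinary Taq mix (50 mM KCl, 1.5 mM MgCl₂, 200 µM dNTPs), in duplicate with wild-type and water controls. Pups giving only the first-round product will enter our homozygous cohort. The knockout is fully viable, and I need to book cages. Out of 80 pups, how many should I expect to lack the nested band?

One nanogram of a 450 bp product is about two billion molecules. A matched primer needs only around ten cycles to make a visible band from that, so your forty cycles leave enormous room for inefficient priming to catch up.

On the deletion allele, about seventeen bases of your primer still pair perfectly. The last few either mismatch or pair by looping out one base, depending on the sequence. That slows Taq, perhaps greatly, but is unlikely to stop it in ordinary buffer at 58 °C, though results differ between labs on how readily small-indel alleles amplify in such a mix. The primer also becomes part of every strand it starts, so each mispriming event writes the wild-type sequence into the product. Once copied, that strand is a perfect template. Even if only one mutant molecule in a million were extended per cycle, you would get about two thousand such strands in the first cycle, enough to reach plateau well before the end.

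Outer primers carried over with the template could keep making the 450 bp product or add intermediate bands, but they should not suppress the 180 bp one. Poor ear DNA won't create negatives either, since you confirm the first product. And because the knockout is viable, there is no reason to expect a shortage of real homozygotes.

Your controls would not reveal the problem. The wild type should be positive, the water should be blank, and the duplicates should agree, all while homozygotes are being scored as carrying a wild-type allele. The result could easily be mistaken for embryonic lethality.

So I would expect essentially none of the 80 pups to lack the nested band, although about 20 should be homozygous. I am quite confident of that, even without seeing the bases around the deletion. Book cages for about 20, allowing for chance to move that by seven or eight either way, and replace the nested reaction with Sanger sequencing of the 450 bp product. Homozygotes will give a clean trace missing one base, and heterozygotes a doubled trace from the deletion onward.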